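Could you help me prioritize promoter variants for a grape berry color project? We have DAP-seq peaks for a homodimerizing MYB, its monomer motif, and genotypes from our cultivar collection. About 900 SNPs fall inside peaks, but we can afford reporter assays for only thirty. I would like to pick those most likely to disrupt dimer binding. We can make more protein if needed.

The usual ranking favors SNPs that damage paired consensus matches, but it can overlook the protein's main dimeric site. Where subunits sit about 0–1 bp apart, one half may favor bases unlike the monomer motif, beyond the reach of a one-mismatch search. You would score important SNPs there as harmless. Establish the sites before ranking.

1. Tabulate consensus pairs by gap and orientation against a background matched for monomer abundance. Keep short and overlapping arrangements open even if nothing appears.

2. Put most of your effort into learning complete dimer matrices with unconstrained halves. Use high-throughput SELEX with long random inserts and intact protein, as truncation can alter spacing. Build from enriched seeds plus their single-mismatch neighbors, keeping multiple matrices per arrangement where needed.

3. Without SELEX, expect standard discovery to struggle with so few sequences. An untested substitute is to line up oriented monomer matches and make matrices from subsets with enriched words at fixed flanking positions. Set aside validation peaks first.

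4. Compute the ratio of peak hits to shuffled-peak hits, initially at p = 0.00001. Then swap the informative bases in each matrix's altered half and repeat. Trust SNP scores in that half only if matches plunge.

5. Score bound and unbound windows by best match, and compare precision–recall area before and after adding each dimer to the monomers. Improvement supports altered motifs, but conventional ones need not show it. Review strong dimer matches with weak monomer scores.

6. Retain enriched conventional and validated altered matrices, confirming them by gel shift against a single-site probe. For any matrix taken from a relative, check whether simulated sequences selected with a looser motif give the same enrichment.

Now score both alleles of each SNP with the retained matrices and choose the thirty largest losses at good sites. Evidence for drastically altered halves is sparse, so if yours both resemble the monomer, the usual ranking should serve.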